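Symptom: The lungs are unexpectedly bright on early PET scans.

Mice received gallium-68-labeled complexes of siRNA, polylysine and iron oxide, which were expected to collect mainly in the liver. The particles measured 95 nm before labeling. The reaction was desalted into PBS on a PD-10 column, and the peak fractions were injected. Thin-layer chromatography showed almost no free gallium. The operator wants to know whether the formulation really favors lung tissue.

Likely cause: Desalting may have produced micron-scale aggregates that stuck in pulmonary capillaries. Neither the earlier size reading nor clean chromatography excludes this.

Check: Repeat the preparation with nonradioactive gallium, taking light-scattering readings before the column, after it and after filtration. A large population that first appears in the eluate implicates purification.

Remedy: Put the pooled fractions through a sterile 0.22 µm PVDF filter, allowing for a loss of about 20%. Look for one size population with a polydispersity index under about 0.3, and verify on agarose that siRNA runs free only with heparin. Assay the radioactive filtrate for activity and, using matching particle standards, concentration. Stock values could overstate the dose about twentyfold. Inject a volume equal to dose per kilogram × body mass ÷ filtrate concentration, provided it is permitted and gives adequate counts.

Limits: Do not filter particles whose main peak approaches 200 nm; check for excess chelator first. Support comes from one platform, and lower lung uptake is expected but unproven, so confirm recovery and rescan.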